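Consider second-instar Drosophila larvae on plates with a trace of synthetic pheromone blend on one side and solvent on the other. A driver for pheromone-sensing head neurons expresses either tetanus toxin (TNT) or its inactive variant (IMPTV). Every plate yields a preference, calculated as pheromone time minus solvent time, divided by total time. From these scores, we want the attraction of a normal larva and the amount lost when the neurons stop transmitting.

Let B be mean preference without toxin expression. Carrying and expressing the protein may cost an amount c even without synaptobrevin cleavage, possibly through indirect toxicity, although that is unproven. The inactive-toxin mean is therefore

I = B − c.

Active toxin, expressed comparably, incurs that cost plus a loss s from synaptic block:

T = B − c − s.

These two equations contain three unknowns. Subtraction gives s = I − T, but no amount of replication separates B from c. Calling I normal assumes c = 0. Whenever c and s are both positive, I is intermediate and understates attraction.

Because c varies with driver, stimulus and dose, B must be observed. Use larvae carrying UAS-TNT and the driver's empty landing site, choose the dose from their response curve, and run all groups together in matched backgrounds. Driver-only larvae check for GAL4 effects.

Now c = B − I and c + s = B − T. Estimate all three differences with Tukey intervals across plates, and neglect c only if its interval is narrow and near zero. Report B as normal attraction.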